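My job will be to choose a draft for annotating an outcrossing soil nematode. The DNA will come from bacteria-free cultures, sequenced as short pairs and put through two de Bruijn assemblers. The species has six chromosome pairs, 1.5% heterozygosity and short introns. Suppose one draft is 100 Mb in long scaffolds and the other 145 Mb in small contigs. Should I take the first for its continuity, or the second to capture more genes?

Most people would suspect food bacteria in the extra 45 Mb, but these cultures have none. I am more bothered by treating length as completeness when the input holds everything in two near-identical forms. Whenever variants of one item go unrecognised, a collection swells without gaining anything new, and the surplus can conceal omissions.

The worm's two haplotypes are those forms, and the longer draft has probably kept many of their differences as separate fragments. Annotating it would give me spurious genes, and I might still lose real ones.

I lean towards the first, because a shattered heterozygous assembly can gain about half its length in redundant scraps while dropping true sequence, sometimes after just one setting changes. To confirm the choice, I'll estimate size and heterozygosity from the raw k-mers, then map the reads to both drafts, remove duplicates, and measure depth and SNPs per base. If the longer one is expanded, both should fall below expectation, and its length should drop sharply between 200 bp and 1 kb cutoffs. Trimming would only hide that. Before accepting the shorter draft, I'll check that it matches the k-mer estimates and search it for stretches with raised depth and heterozygosity, where distinct copies may have collapsed.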